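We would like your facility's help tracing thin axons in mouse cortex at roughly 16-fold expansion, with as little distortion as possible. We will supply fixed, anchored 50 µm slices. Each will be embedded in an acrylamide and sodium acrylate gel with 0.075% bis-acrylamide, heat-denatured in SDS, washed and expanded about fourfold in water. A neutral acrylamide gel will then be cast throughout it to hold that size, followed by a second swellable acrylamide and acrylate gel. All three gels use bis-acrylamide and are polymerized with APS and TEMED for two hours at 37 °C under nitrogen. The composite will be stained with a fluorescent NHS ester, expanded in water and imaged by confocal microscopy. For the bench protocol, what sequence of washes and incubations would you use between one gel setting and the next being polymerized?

Each new gel has to form throughout the previous one, and the networks then need to rearrange as the last one swells. Leftover SDS, salt and free monomer could interfere, but all of them diffuse out of a thin gel with washing. Oxygen inhibition is covered by your nitrogen, and the NHS ester comes afterwards, so radicals cannot bleach it. Having no cleavable crosslinker limits how far the early gels can stretch, although your first is lightly crosslinked, and that alone would not make me change the recipe.

What concerns me more is whether a gel that has set has also finished reacting. Bis-acrylamide has two vinyl groups, and some molecules enter a chain through only one. The other remains attached to the network, where no wash can remove it. Two hours at 37 °C gives you a solid gel without guaranteeing that these groups are consumed, and your next dose of APS and TEMED can join them to the new chains.

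That would bond the three networks together, adding crosslinks you never intended. I would expect reduced expansion and, wherever the bonding is uneven, local strain that could kink or break the outline of a thin axon. Exposing each gel to radicals with no monomer present should use up many of those groups beforehand. I am confident of the chemistry, but less sure how much distortion it will save you.

After the first gel, I would denature, wash out the SDS, and incubate in fresh, degassed 0.2% APS and 0.2% TEMED for about two hours at 37 °C, treating those values as starting points. Then wash in water at least three times for 20 minutes, until the expanded size is stable, soak in cold neutral monomer solution, and polymerize. Repeat the monomer-free incubation and washes on that gel, then soak in cold swellable monomer solution and polymerize again. On the first batch, compare expansion and distortion with a neighbouring slice given washes alone.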